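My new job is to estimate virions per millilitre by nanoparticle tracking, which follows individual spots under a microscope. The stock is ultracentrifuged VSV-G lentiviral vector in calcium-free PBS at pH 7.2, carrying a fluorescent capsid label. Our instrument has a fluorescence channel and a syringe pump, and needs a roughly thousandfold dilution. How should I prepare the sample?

Stray vesicles are the usual worry, but the capsid label lets me exclude unlabelled ones.

What remains is my assumption that a spot contains one unit. Joined units with unseen boundaries get counted once, just as two unrelated DNA inserts in a single clone can be mistaken for one when assembly conceals their junctions. If my spots are virion clusters, concentration will read low, while size and brightness per particle read high.

In dynamic light scattering, this vector shows 400–500 nm self-aggregates when serum is scarce, even in neutral, calcium-free buffer. They survive dilution, so I suspect they will affect tracking too. Raising serum per virion disperses them.

I will dilute matched aliquots into PBS with 0%, 1% and 10% serum, keeping the pH below 7.4, and track fluorescence against serum-only blanks. Dispersal should give more numerous, smaller, dimmer spots. I will count where those values level off, provided that single virions remain detectable and the count survives a 0.2 µm filter.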